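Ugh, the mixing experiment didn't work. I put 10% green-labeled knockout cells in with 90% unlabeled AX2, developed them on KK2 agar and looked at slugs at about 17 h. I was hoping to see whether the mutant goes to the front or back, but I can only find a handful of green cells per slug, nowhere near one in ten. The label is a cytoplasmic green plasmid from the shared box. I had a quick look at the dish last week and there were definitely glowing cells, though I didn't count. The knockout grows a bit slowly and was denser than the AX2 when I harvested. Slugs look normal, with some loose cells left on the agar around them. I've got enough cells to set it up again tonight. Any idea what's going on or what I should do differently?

My best bet is that only a fraction of your knockout cells were visibly green to begin with. Plasmid expression is often patchy, and if one in ten glows, your mix is only 1% green.

1. Before mixing tonight, count 100 to 200 washed knockout cells in brightfield and fluorescence, using your slug settings. If about half are green, use 20% knockout. If very few are, sort or reselect them, or use a dye such as CellTracker Green tonight, though it will dim by the slug stage.
2. Check the plasmid map. Unfused mNeonGreen can glow in growing cells but go dark in most slug cells. This may not hold in every lab, so check with the knockout-only plate below. If it fades, switch to Achilles, a yellow protein that works with GFP settings.
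3. The mutant may be getting left out of aggregates. Check the loose cells on the old plate if you still have it. If they are green much more often than cells in slugs, that could be your phenotype.
4. The denser culture may have been overgrown and developed poorly. Harvest both at about 2 to 4 million cells per ml. If the knockout is well above that, dilute it and wait a day.

Count the green fraction in the final mix, then again in a few dissociated slugs, since dim cells are easily missed in intact ones. A drop suggests exclusion, provided the label stays bright in a plate of knockout developed alone.

When you can, add labeled AX2 mixed into unlabeled AX2, which you'll need to interpret any front or back bias.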